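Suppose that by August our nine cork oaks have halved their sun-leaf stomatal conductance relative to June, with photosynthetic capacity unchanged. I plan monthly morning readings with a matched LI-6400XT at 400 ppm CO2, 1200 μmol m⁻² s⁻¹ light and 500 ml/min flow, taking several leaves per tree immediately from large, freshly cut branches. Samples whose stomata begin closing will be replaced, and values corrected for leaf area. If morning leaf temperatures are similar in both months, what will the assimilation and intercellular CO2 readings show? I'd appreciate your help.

Both assimilation and intercellular CO2 will be lower in August, but assimilation will fall by much less than half, probably by roughly 15–25%.

Narrower stomata restrict CO2 supply while the leaf's capacity to fix it stays the same, so the internal concentration drops. That steepens the gradient into the leaf and partly offsets the lost conductance. As a rough illustration, a June leaf with a conductance of 0.20 mol m⁻² s⁻¹ and assimilation of 13 μmol m⁻² s⁻¹ would have an intercellular CO2 near 295 ppm. At half that conductance, it would settle near 10 μmol m⁻² s⁻¹ and 235 ppm. The proportional loss will be greater if June conductance is already low.

Cutting could alter stomatal opening, but that usually takes minutes to develop, and you are measuring immediately on large branches and replacing samples that start to close. It is unlikely to mask a twofold difference.

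Your August points should therefore sit lower on the same CO2 response curve, with assimilation per unit conductance up by roughly 50–70%.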